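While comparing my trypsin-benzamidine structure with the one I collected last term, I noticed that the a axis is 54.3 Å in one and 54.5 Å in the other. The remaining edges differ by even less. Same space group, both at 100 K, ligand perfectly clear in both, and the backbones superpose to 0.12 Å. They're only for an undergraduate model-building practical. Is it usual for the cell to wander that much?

Yes, that is entirely usual. A difference of 0.2 Å on a 54 Å edge is about 0.4%, comfortably within the normal variation between cryocooled crystals of the same protein.

Crystals contain a lot of solvent, and the lattice shrinks on cooling by an amount that depends on crystal size, cryoprotectant concentration and how long the loop spent in air. Small errors in detector distance or wavelength between sessions can also shift the apparent cell. The uncertainties printed by processing programs describe the fit to one dataset, so they make the cell look more reproducible than it really is.

With the same space group, clear benzamidine and backbones agreeing to 0.12 Å, you have effectively the same structure twice. Both are fine for the practical, and nothing needs recollecting or reprocessing.

When you prepare the files, keep each model with its own reflection file and use that dataset's cell. If the students will use one starting model against both datasets, have them begin with a quick rigid-body refinement to take up the small shift, and use the same free R flags for both so that Rfree stays meaningful. You could also show them the superposition, since it gives a good feel for how closely two independent determinations agree.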